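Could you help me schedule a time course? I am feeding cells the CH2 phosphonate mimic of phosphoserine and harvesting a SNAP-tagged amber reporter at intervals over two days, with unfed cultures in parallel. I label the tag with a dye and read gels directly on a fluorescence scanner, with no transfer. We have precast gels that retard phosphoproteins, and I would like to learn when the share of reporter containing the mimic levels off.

Settle the electrophoresis time before using your samples, and expect it to be shorter than for ordinary phosphoprotein work. In a Phos-tag gel, the mimic can sit far above both phosphoserine and serine, even though its higher second pKa suggests a smaller shift. Extended running can spread that band into the background, which loses signal on a scanner just as on a blot.

Make and label all three forms of your reporter from E. coli. Find the briefest run that gives a crisp, isolated mimic band, allowing the other two to overlap. For 8% gels, 25 mA for around 100–120 minutes is a starting guide. The pattern has not been established for every gel chemistry, so calibrate on your precast gels.

Use that timing for every harvest and scan the full lane. Take the high band that matches the mimic standard and is absent from unfed cultures, then plot upper / (upper + lower) against harvest time. Expect a plateau below complete incorporation. Confirm that the bands merge on a regular SDS gel, and verify the residue by tandem mass spectrometry.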